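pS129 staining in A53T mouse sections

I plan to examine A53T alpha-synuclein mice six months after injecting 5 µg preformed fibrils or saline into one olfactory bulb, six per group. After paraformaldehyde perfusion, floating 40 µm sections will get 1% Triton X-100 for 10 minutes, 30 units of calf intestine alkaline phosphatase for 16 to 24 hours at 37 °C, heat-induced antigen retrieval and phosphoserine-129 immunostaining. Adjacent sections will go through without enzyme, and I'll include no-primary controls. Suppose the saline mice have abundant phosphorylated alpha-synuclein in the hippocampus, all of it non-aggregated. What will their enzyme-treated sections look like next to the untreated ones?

Alkaline phosphatase removes phosphate from serine 129 wherever it can reach it, and the phospho-specific antibody then has nothing to bind. Tightly packed aggregates can shield that site, whereas non-aggregated alpha-synuclein leaves it exposed on a flexible C-terminal tail.

Could an unfinished digestion leave staining that mimics aggregates? That would require too little enzyme, time or access. Thirty units nominally turns over about 30 µmol of small substrate per minute, while a section holds roughly nanomoles of protein-bound phosphate at most. Even with far slower action on fixed protein, 16 to 24 hours leaves a wide margin, and it is ample time to penetrate a permeabilised 40 µm section from both faces. Incomplete digestion is therefore unlikely to matter.

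The untreated saline sections will show abundant, mostly diffuse or finely punctate hippocampal staining. Their enzyme-treated neighbours should be essentially blank, close to the no-primary controls, with no inclusion-like structures remaining. Antigen retrieval won't restore the signal, because the phosphate itself has been removed.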